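Two groups of listeners can point to the same neural network layer as the best match for a patch of auditory cortex. Switch from regression, which reweights the network's features, to similarity analysis, which doesn't, and a different layer may win. Resampling listeners under one metric gives no warning.

I also read about sizing long CAG repeats in DNA. Peaks move between separate PCRs of one sample, possibly because few long molecules get amplified. Running one reaction's product through the instrument again merely reproduces its chance bumps.

In both cases, the reassuring repeats leave out the very step that makes the answer vary.

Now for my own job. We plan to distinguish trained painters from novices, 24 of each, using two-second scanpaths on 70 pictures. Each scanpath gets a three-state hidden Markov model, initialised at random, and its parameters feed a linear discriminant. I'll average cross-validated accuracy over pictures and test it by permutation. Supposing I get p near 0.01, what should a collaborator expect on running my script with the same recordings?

My set of fits corresponds to one PCR, or one metric, and shuffling labels is like reinjecting the product. It never revisits the fitting, so I would overrate how securely gaze identifies painters. The analogies can't tell me by how much, but for such short scanpaths, mean accuracy can shift by four or five points between seeds, despite averaging over pictures. If my margin over chance is that small, my collaborator may find nothing significant.

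The seed can therefore decide the verdict, and I need to vary it myself. I'll list ten seeds in advance and redo every fit, the cross-validation and 2,000 participant-level shuffles under each. Shuffled accuracy should sit near 50%, or I'll look for leakage. I'll report all ten accuracies, chance levels and p-values, calling the result fragile if only some are significant.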